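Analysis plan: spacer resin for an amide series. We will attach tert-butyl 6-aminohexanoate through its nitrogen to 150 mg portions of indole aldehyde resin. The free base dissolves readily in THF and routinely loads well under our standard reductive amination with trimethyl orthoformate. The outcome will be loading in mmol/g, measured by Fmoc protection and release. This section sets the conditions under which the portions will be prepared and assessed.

We will retain THF and orthoformate. A change would be warranted for poorly soluble, unprotected ω-amino acids, which are loaded onto this resin in acetic acid/methanol, where molecular sieves give roughly triple the loading that orthoformate does. Our building block is a soluble ester that already loads well, so there is no solubility problem or lost capacity to correct. After reduction, samples will be washed, Fmoc-protected, washed again, dried and weighed. We will report Fmoc release per gram against unloaded resin and use that value to calculate reagents for the amide series.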